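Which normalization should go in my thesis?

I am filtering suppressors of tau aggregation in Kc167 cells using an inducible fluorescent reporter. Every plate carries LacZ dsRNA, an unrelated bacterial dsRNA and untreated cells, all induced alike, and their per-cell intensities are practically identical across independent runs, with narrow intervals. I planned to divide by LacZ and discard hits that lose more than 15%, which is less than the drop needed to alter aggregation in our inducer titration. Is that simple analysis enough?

The useful detail is that your LacZ wells agree with both untreated cells and an unrelated dsRNA. Given that agreement, your analysis is enough.

Dividing by a foreign-gene dsRNA causes trouble when that reagent itself reduces expression, for instance by silencing a host gene through a short stretch of shared sequence. The baseline then sits too low, and hits that also reduce expression slip through. You would see LacZ reading below the untreated wells and the other control. Yours reads the same, across independent runs, on an intensity measure that would reveal partial dimming.

Go ahead and subtract background, divide each hit by the LacZ value from its own plate, and keep those at 0.85 or above. Your 15% cutoff really does represent a loss of about 15%, and your titration shows it to be suitably strict. There is no reason to rescale the data or run another control plate. Show the three reference conditions in the thesis, and confirm the retained genes with non-overlapping dsRNAs as you would for any RNAi screen.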